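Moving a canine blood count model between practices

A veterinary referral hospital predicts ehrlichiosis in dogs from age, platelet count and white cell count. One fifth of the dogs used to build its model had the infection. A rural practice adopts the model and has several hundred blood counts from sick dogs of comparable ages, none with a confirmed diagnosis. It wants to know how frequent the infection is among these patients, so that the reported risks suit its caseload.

The practice should obtain confirmed diagnoses for consecutive eligible dogs, whatever their scores. About 100 gives prevalence π within ten percentage points. It can then add ln[π/(1 − π)] − ln(0.2/0.8) to each predicted log odds and check calibration on further confirmed dogs.

Estimating π from counts alone, as expectation-maximisation does, assumes that infected and uninfected dogs each resemble their referral counterparts. Other local causes of low platelets can therefore masquerade as ehrlichiosis. Averaged predictions lean towards one fifth. The size of these errors in dogs is uncertain, and local testing reveals it.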